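In wild pigs, interpolating each animal's GPS track yields more contacting pairs than raw fixes do, yet it lowers direct contact rates between some group-mates. About as many pairs fall in direct rate as rise, even when any close minute counts as contact for its half-hour. This happens in at least one population with 30-minute fixes, about 6–10 m of GPS error and a 10 m contact threshold. In similarly tracked mule deer, direct rates also fall for some pairs, although more rise. In both species, some pairs lose all their direct contacts. If you assume that interpolation only adds contacts and discard the raw rates, you will overlook these declines.

The likely explanation is that errors in predicted positions place interacting animals too far apart. This is unproven in the field, and scoring differences could also lower rates, such as allowing a 1-minute gap for raw contacts but none for predicted ones. With GPS error so close to the threshold, some raw contacts may also be spurious, so which rate is nearer the truth for cohesive groups is unknown.

To find contacts that 30-minute fixes miss, fit a continuous-time correlated random walk to each animal and predict its position every minute. For simulated random movement without GPS error, this approximates true contacts better than the fixes alone. It still misses some contacts and creates false ones. For such movement, position error becomes considerable beyond 30-minute intervals, although most contacts are still recovered from 4-hour fixes. The usable interval depends on how your animals move.

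By default, keep the raw rates and compare them with the interpolated rates pair by pair. One workable recipe is to score each half-hour as 1 if any predicted minute shows contact and 0 otherwise, then count the pairs gained, lost, increased and decreased. Do this with other species and fix intervals too, matching the window to your interval, since declines there cannot be ruled out.

If rates fall, rescore a few affected high-contact pairs using the same fixes, timestamps, threshold, time tolerance and daily denominator for both methods. For each raw contact, also see whether any predicted minute in its window shows contact. If nearly all survive, the deficit lies in scoring or aggregation, so use the consistently scored interpolated rates. If many vanish and the fitted positions have moved apart, the fit is removing them.

In that case, you can try forcing tracks through the fixes, but this remedy is unproven and would also restore any spurious raw contacts. Wherever losses persist under identical scoring, report both rates, even if forcing removes the gap.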